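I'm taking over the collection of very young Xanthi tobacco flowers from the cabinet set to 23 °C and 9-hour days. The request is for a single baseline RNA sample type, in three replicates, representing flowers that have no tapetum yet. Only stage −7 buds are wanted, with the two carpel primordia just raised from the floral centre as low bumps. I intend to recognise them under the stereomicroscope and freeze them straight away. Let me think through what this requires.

The usual approach is to look at the carpels and read the stage from the Koltunow table, and its weakness is that "unfused" covers too much development. In Xanthi under these settings, the carpels remain separate while the anthers go from −7 to −5. By the time the tips are close together, an inner tapetum is present. If I were accepting any open pistil as proof of no tapetum, I would need to section the anthers.

My criterion is much narrower, though. Newly raised primordia mark the very beginning of that period, when the anthers are also at −7 and have no tapetum. The mismatch comes later, in buds I won't be taking. That leaves an ordinary collection.

1. I'll assign separate plants to the three replicates and harvest at the same hour each day, so that daily expression rhythms don't differ between pools.

2. I'll prepare RNase-free tools, labelled tubes and liquid nitrogen before cutting anything.

3. I'll open each bud just far enough to see its centre, and accept it only if there are two low, newly raised carpel primordia. Any with carpels that have grown up or begun to approach each other will be rejected. Holding to this definition is the most important part of the job.

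4. I'll take a quick photograph with a scale and note the plant and cyme position, which will help me keep my selection consistent between sessions.

5. I'll trim every bud in the same way, freeze it immediately and store it at −80 °C until each pool has enough tissue.

I don't need a sectioned series or an age calibration for this request, since I am neither ordering buds nor locating the start of the tapetum. I'll pick by carpel appearance as planned and label the pools stage −7.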